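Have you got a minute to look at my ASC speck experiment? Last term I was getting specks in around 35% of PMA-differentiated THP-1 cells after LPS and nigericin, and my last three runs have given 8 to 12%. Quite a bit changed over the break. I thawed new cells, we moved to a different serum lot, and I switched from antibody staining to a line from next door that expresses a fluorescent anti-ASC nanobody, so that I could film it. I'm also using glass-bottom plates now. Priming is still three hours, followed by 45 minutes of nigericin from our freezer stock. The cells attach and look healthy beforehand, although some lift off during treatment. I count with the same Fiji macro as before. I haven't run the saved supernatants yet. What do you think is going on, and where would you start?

My best bet is the nanobody line. The widely used anti-ASC nanobody binds the CARD and blocks the contacts that compact ASC filaments into a speck. Activated cells can then contain wispy filaments that your macro would reject. Ask next door which nanobody it is, and look through your raw images for filaments, especially in the brightest cells.

The quickest test is one plate with parental and reporter cells side by side, with and without nigericin, fixed and stained by your old method. Count some fields by eye, too. In order, I would consider:

1. The nanobody is interfering. Parental cells will return to about 35% while the reporter stays low. Sort for dim cells, or film with a weakly expressed fluorescent ASC fusion or a caspase-1 CARD reporter, checking for spontaneous specks.
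2. The macro is missing specks. Manual counts will be higher, because diffuse reporter fluorescence changes the contrast. Reset the threshold and size limits using both treated and untreated wells.
3. You are losing the responders. Pyroptotic cells detach easily, particularly from glass, so compare cell numbers before and after treatment. Coat with poly-D-lysine, add 20 to 50 µM VX-765 about 30 minutes before nigericin, and add fixative directly to the medium. Blocking caspase-1 limits cell death while leaving specks intact.
4. Activation is weaker. If parental cells are also low, try fresh nigericin at 10 µM and fresh LPS, then compare serum lots and another cell vial.

Run the saved supernatants for IL-1β and, if it has survived storage, LDH, ideally alongside some from last term. Normal release would point to counting or cell loss. Low release would fit either weak activation or nanobody interference, since blocking the CARD also prevents caspase-1 recruitment, so you still need the parental comparison. Keep VX-765 out of any wells used for those readouts.

If you need numbers soon, use parental cells and antibody staining while you sort out the filming.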